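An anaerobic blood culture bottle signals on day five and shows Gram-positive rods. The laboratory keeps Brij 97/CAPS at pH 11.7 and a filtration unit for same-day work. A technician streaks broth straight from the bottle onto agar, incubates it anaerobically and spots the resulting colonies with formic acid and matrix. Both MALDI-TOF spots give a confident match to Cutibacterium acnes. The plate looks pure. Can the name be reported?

A hasty rejection would discard a sound identification. Trouble arises when C. acnes spends two minutes in that buffer and is then filtered: despite its thick wall, it reportedly lyses and is lost. Laboratories differ on this, so anyone using the buffer should check each target species in seeded bottles.

These colonies, however, grew from untreated broth and went straight onto the target. They met neither buffer nor filter, so that loss cannot have occurred. Apply the usual acceptance criteria, confirm agreement with the Gram stain and report C. acnes.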